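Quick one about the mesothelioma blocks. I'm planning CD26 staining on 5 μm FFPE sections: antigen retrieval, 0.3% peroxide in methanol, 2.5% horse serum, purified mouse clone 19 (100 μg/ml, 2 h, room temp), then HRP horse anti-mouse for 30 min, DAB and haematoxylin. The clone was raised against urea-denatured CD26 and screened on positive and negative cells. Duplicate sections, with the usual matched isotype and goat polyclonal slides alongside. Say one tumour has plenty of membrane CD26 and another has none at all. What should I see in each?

Let's follow what the section goes through. Formalin, paraffin processing and retrieval leave CD26 crosslinked and largely unfolded, and methanol adds another denaturing step. That could defeat an antibody needing the native fold, but ours was raised against urea-denatured protein, which favours an epitope that survives. The tissue has already been through alcohols, so we expect little extra damage from methanol, while the peroxide quenches endogenous peroxidase before our HRP arrives.

Next comes the horse serum, which can contain soluble CD26. Could that soak up the primary? Even allowing roughly a microgram per ml in neat serum, we have only tens of nanograms per ml at 2.5%, against 100 μg/ml of antibody. With complete cross-reactivity, we would still lose a negligible fraction.

Then we have the primary concentration itself, which is high enough to make us consider non-specific sticking. To mislead us, though, it would have to produce convincing membrane outlines on negative tumour cells, whereas excess IgG usually gives a diffuse haze over cytoplasm, stroma or necrosis. We have a serum block and a clone screened against negative cells, and the isotype at the same concentration will reveal general stickiness. The goat polyclonal, with its own anti-goat secondary, checks the pattern independently. We may get some background, but it is unlikely to blur such different tumours.

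So in the CD26-rich tumour we should see clear brown DAB outlining the tumour cell membranes, perhaps with some cytoplasmic staining, and a similar distribution with the polyclonal. In the negative tumour we should see blue nuclei and no specific brown on the tumour cells. Scattered lymphocytes, and some vessels or fibroblasts, may stain in either block because they carry their own CD26, so we score only tumour cells. Both isotype slides should be essentially blank, and we can go ahead as planned.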